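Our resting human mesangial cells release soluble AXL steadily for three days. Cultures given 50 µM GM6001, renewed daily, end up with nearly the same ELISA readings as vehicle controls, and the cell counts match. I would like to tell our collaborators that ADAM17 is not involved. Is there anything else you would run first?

Run a stable knockdown first. GM6001 can miss ADAM17-dependent shedding over several days, even at that dose and schedule, although how often is unknown. Compare two independent lentiviral ADAM17 shRNAs with a non-targeting control, verify depletion before and after collection, and measure soluble AXL per cell. If both lower it, ADAM17 contributes. Overexpress TIMP-1, TIMP-2 and TIMP-3 separately for support, looking for inhibition by TIMP-3 alone in healthy cells. Exclude a major role only if strong depletion leaves release unchanged and the confidence interval rules out a meaningful decrease.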